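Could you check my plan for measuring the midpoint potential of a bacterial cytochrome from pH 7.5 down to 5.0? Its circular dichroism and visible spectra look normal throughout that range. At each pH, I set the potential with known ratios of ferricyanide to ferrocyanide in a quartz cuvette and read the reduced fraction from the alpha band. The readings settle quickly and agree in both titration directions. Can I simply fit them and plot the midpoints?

These readings arise from dissolved cytochrome equilibrating with a dissolved redox couple. Acid steps need extra caution when a protein sits on an electrode, because the surface can irreversibly inactivate it at a pH it tolerates in solution. Your cuvette contains no electrode, so your spectra already describe the protein in the state you are measuring. Go ahead as planned. Calculate each solution potential using the ferricyanide couple's formal potential for that buffer and ionic strength, fit the reduced fractions to the Nernst equation, and plot the midpoints against pH.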